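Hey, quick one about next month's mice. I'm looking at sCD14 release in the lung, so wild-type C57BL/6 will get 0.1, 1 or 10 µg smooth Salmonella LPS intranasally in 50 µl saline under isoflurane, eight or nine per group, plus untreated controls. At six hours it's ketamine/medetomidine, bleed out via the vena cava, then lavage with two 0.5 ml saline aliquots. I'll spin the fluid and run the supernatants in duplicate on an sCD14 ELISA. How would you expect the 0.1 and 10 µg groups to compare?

Let's start with what the ELISA sees, which is any CD14 left in the supernatant, whatever its source. LPS promotes CD14 production and shedding, and the higher dose should recruit and activate more cells, so we expect more signal.

Suppose there were no local release at all. We could still see a rise from plasma sCD14 leaking across an inflamed barrier. Bleeding out reduces blood contamination but cannot undo earlier leakage. At six hours that probably contributes some signal, and it pushes in the same direction, so it affects our claim about the source more than the ranking. Lavage albumin and paired plasma measurements would let us size it.

Could bound LPS hide sCD14 from the antibodies? It would have to mask most of the protein to reverse a severalfold rise, which is unlikely with a typical sandwich assay on diluted lavage. Spiking a standard with LPS would check that.

So we should expect clearly more sCD14 at 10 µg than at 0.1 µg, roughly severalfold and well short of the hundredfold dose difference. The 0.1 µg group should sit near or modestly above untreated controls, with 1 µg in between. We should dilute the high-dose samples enough to stay on the standard curve.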